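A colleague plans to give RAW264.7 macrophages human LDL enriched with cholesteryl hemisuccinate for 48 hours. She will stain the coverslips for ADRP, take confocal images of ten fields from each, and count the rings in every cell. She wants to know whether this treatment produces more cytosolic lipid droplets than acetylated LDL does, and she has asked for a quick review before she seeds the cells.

ADRP forms convincing rings in these cells even though hemisuccinate loading probably stores lipid mainly in endolysosomes. Her count could therefore overstate droplets in that group and distort the comparison. Results differ between labs, so she should check her own cells by co-staining ADRP, LAMP-2 and Bodipy, with one permeabilization confirmed to preserve all three. Rings shared by both proteins would make ADRP alone unreliable. The first scoring rule to try is counting only ADRP-positive, LAMP-2-negative structures, with a threshold that leaves acetylated-LDL droplets negative. She should add LAMP-2 before calling anything a droplet.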